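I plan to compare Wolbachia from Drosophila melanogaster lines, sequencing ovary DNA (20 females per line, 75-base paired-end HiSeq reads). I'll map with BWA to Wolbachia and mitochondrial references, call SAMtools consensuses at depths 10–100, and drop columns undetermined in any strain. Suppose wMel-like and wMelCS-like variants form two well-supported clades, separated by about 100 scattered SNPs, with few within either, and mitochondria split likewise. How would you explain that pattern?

Your consensuses record the majority base among the reads mapping at each position, so it is worth asking whether sequencing or mapping errors could produce that split. At depths of 10–100, random errors rarely become the consensus, and those that did would mostly be private to one line, lengthening terminal branches. Systematic errors against a shared reference would tend to affect all lines alike or cluster in repeats. To create your pattern, about 100 scattered errors would have to recur in exactly the same subset of lines, with matching errors in the mitochondria. Without real divergence you would expect a poorly resolved bush, and the scarcity of differences within your clades already suggests a low error rate.

Dropping undetermined columns could hide variation, particularly in repeats or where mitochondrial coverage exceeds your depth ceiling. That would reduce the SNP count and the resolution, but it would not create two concordant groups.

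The likeliest explanation is that you have two real, closely related Wolbachia lineages, inherited maternally together with the mitochondria. They descend from a common infected ancestor, and the symbiont and mitochondrial genomes accumulated their own mutations along the same female lines. The few differences within each clade indicate that its sampled members share a much more recent ancestor, consistent with recent spread. Frequent horizontal or paternal transfer between the clades would have broken the association, so your lines show no sign of it, although transfers within a clade would be hard to detect. Treat 100 SNPs as the divergence across the callable genome, since repeats, insertions and copy-number differences are largely outside this analysis.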